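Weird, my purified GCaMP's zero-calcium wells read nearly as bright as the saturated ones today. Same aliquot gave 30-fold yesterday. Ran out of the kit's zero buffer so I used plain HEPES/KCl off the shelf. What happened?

Your plain HEPES/KCl almost certainly contains enough calcium to nearly saturate the sensor. The kit's zero buffer typically has 10 mM EGTA, whereas unchelated buffer commonly carries a few micromolar calcium from salts, water and glassware. Most GCaMPs are half saturated at a few hundred nanomolar, so your protein is probably fine.

To confirm it and get going again:

1. Add EGTA to one of the bright zero wells to 5 to 10 mM final, mix and reread. Use a stock adjusted to your assay pH, since acidification also dims GCaMP. Fluorescence should fall to about yesterday's floor within a minute or two. If it does, you can rescue the other zero wells the same way, adding an equal volume of buffer to the saturated wells.
2. Make replacement zero buffer with 100 mM KCl, 10 mM EGTA and 30 mM MOPS or HEPES, adjusted to pH 7.2 with KOH. EGTA free acid only dissolves as you add base, so set the pH last, at your assay temperature. Store it in plastic.
3. Rerun zero and saturated wells with matched protein concentrations and yesterday's gain. You should be back near 30-fold.

If EGTA doesn't bring the signal down, compare raw counts with yesterday's. Both sets of wells sitting at the detector's upper limit means the gain is too high. A bright buffer-only blank means fluorescent contamination. If the saturated wells have instead become dim at the same gain, check that they received calcium, then thaw a fresh aliquot. Check the shelf buffer's pH as well, because alkaline conditions raise the calcium-free signal.

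Homemade zero buffer is fine for measuring fold change. For a Kd titration, wait for a new kit or make a matched EGTA and CaEGTA pair, since small mismatches in pH or EGTA concentration shift the free calcium in the intermediate mixtures.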